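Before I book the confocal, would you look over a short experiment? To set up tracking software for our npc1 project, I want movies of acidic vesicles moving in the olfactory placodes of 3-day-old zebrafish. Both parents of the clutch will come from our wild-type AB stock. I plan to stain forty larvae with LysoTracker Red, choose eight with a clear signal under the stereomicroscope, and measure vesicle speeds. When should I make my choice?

Choose them as soon as you have rinsed off the dye, while the signal is strong.

Timing becomes an obstacle when you are trying to recognize npc1 homozygotes among the 3-day-old offspring of two carriers. Fresh staining leaves those mutants only slightly brighter than their siblings, and it takes a 2-hour washout for their persistently bright placodes to stand out. Your parents are both wild type, so the dish holds no mutants to distinguish. You are selecting for a good picture, which is exactly what the fresh stain lets you judge. Waiting would only cost you placode signal.

Rinse the forty larvae twice in egg water, then give them 1 hour in the dark in LysoTracker Red diluted 1:1000. Follow with three rinses and anesthetize in 0.16 mg/ml tricaine. Book the confocal to follow directly, pick the eight with the clearest placodes, mount them as you normally do, and start recording.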